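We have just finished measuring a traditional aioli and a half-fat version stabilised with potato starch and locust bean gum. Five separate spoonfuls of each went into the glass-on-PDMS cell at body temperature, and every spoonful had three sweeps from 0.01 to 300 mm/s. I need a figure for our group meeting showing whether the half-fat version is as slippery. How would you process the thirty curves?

Make three panels, one per sweep number, each showing both aiolis against log speed as the mean and standard deviation of five spoonfuls. Sweep 1 belongs in the figure because it is your only view of nearly intact aioli. Later sweeps measure material that is already sheared, and the thickened version can shed more friction along the way. Treating the first as running-in could therefore make unequal products look equally slippery. Look especially at the low-speed peak, and see whether each new spoonful starts high again, which permanent pin wear cannot explain.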